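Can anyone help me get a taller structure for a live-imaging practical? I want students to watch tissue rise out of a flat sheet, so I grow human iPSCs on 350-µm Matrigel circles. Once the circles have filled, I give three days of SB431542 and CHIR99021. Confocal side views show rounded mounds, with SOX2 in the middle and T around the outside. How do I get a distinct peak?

Best answer: Add the drugs earlier, when most circles are at least about half covered but still show bare Matrigel. Full circles mostly become domes. Those domes usually keep a SOX2 center and T edge, so your staining cannot tell you that the timing was right.

Seed aggregates, feed the next morning and check coverage that afternoon. If the circles have already filled, reseed with fewer cells. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, with daily changes. The evidence comes mainly from one line, so rehearse with yours before class.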